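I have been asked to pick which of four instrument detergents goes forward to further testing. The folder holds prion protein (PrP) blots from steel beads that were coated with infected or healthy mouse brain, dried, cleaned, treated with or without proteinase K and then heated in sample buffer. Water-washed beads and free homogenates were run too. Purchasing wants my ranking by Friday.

These bands come from protein that met the protease while stuck to steel, where resistant PrP can fade without dropping the usual 6–8 kDa. If I counted only shifted bands, I could recommend a detergent that leaves prions behind. I will first verify that healthy-brain beads show clear PrP before digestion and none afterwards. Then I will count everything surviving on matched infected beads against that detergent, including bands at the undigested height. Evidence for this pattern is narrow, so the water-washed beads must show me how our system behaves.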